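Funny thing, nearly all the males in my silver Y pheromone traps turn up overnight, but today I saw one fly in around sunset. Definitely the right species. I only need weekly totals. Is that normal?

Yes, that's normal. Silver Y moths are active by day and at dusk as well as at night. Males respond to pheromone mostly after dark, when females call, but a lure releases it around the clock, so the occasional one arrives early.

Count him in the weekly total with the rest. As long as you leave the traps out continuously and empty them on the same day each week, at roughly the same time, there's nothing to change.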